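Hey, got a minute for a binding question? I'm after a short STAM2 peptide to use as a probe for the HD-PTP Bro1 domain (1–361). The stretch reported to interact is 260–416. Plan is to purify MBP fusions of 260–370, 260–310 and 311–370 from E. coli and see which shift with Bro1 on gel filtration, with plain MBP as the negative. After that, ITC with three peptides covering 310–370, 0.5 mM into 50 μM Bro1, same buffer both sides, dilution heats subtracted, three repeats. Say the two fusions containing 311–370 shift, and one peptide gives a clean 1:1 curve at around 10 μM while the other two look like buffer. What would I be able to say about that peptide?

ITC measures the heat released or absorbed when two things bind, so with matched buffer and dilution heats subtracted, a saturating curve from purified components reflects a direct interaction. Your concentrations suit that affinity, too. With 50 μM Bro1 and a Kd near 10 μM, c is about 5, and a typical run ends at around twofold excess of peptide and roughly 85% saturation. That gives a usable Kd, with the stoichiometry and enthalpy a little less tightly defined.

So you could say that the peptide is sufficient to bind HD-PTP Bro1 directly, at about 1:1, with a Kd of around 10 μM in that buffer and at that temperature. Gel filtration independently puts a binding site in 311–370, and the two flat titrations argue against a general effect of injecting peptide. I'd report those two as showing no detectable binding. You'd have your probe, and it would be a sensible starting point for competition assays, co-crystallisation or mutating residues to find the contacts.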